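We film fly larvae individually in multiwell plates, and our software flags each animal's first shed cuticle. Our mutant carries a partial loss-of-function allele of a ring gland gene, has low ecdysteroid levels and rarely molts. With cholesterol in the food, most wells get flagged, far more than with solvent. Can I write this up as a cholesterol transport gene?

Extra cholesterol can carry most larvae through one molt even when their whole ecdysone pathway is weak, so your flag cannot identify a transport defect. Keep filming and score each animal's furthest stage. Add wells with 7-dehydrocholesterol, 5β-ketodiol and ecdysone, then divide each precursor's gain over solvent in L3 fraction by ecdysone's gain. Values near one mean full rescue. Suspect transport if cholesterol restores essentially normal development. A sudden jump between compounds locates the last limiting step, while a steady climb tentatively suggests broad weakness, which ring gland enzyme transcripts can test.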